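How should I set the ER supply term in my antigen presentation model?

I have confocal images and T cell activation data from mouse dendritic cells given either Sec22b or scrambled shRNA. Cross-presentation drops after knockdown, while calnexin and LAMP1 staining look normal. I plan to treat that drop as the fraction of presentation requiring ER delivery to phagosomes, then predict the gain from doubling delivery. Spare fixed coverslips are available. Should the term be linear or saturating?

Best answer: Check that fraction before fitting either curve. Sec22b shRNA can nearly erase storage endosomes carrying insulin-regulated aminopeptidase (IRAP) and syntaxin 6 while sparing your markers. IRAP deficiency itself speeds phagosome maturation and weakens cross-presentation, potentially inflating your term by an unknown amount.

Co-stain the spare coverslips for both proteins and Sec22b. Collect unsaturated stacks at matched settings, then plot each marker's mean intensity against Sec22b per cell. If both fall with Sec22b, your parameter may combine two mechanisms. Normal levels make this unlikely. The evidence involves one unrescued hairpin, so confirm any loss with shRNA-resistant Sec22b.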